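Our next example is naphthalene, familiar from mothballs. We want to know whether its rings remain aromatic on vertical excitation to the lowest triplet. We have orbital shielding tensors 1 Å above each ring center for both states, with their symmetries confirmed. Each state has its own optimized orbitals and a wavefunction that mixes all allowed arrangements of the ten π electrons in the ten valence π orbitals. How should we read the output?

Take the shielding component perpendicular to the ring, reverse its sign, and read that NICS(1)zz value as it stands. Clearly negative means aromatic, clearly positive means antiaromatic, and within a few ppm of zero means nonaromatic. You would hesitate if the triplet numbers came from UB3LYP, which overstates antiaromaticity in small acenes. But look at our wavefunction. It is already full π-space CASSCF, the very calculation you would use to check UB3LYP. You therefore need no UHF comparison and no adjustment. Go ahead and assign the rings in both states.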